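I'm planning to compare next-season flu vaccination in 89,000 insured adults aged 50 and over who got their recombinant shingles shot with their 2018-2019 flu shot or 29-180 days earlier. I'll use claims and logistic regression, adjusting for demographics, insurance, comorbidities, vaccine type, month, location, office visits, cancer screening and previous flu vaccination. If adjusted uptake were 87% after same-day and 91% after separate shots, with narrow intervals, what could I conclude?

You could conclude that, among these previously vaccinated adults, same-day vaccination was associated with about four percentage points lower flu vaccine uptake the next season. That is roughly one additional missed vaccination per 25 people, or an odds ratio of about 0.66. It is a modest but credible difference, although an observational comparison cannot prove that sharing a visit caused it.

I did wonder whether people who combine shots are simply less keen on preventive care. To judge that, look at the proportion skipping the next shot, which is 13% versus 9%, a ratio of about 1.4. As a rough illustration, a hidden trait that doubled the chance of skipping would need to be present in about 70% of the same-day group and 20% of the separate group to produce the whole gap. That imbalance would also have to remain after adjustment.

That seems unlikely here. Everyone in both groups obtained a flu shot and a shingles shot, so they are all fairly engaged with prevention. You also adjust for previous flu vaccination, cancer screening and office visits, which are the most direct markers of that inclination in claims. Leftover differences in attitude could trim the estimate, but are unlikely to erase it.

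One plausible explanation is that the shingles vaccine often causes fever, aches and fatigue, and people who get both together blame the flu shot. Claims do not record those beliefs, so present this as a hypothesis.

Report both adjusted percentages and their difference with its confidence interval, since the odds ratio alone makes the drop sound larger than it is. Uptake remained high in both groups, and the result does not by itself justify separating the shots, because requiring another visit means some people will miss one.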